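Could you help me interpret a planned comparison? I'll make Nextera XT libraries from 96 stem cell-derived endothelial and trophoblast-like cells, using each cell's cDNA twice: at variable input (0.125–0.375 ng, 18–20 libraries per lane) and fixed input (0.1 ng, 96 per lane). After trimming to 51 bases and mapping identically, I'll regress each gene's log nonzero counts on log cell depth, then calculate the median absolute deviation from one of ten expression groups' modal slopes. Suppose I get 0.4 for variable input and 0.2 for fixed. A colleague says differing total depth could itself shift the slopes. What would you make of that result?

Your colleague's mechanism is real, so its direction matters. At similar lane yields, the fixed-input libraries will get about a fifth as many reads per cell. Scaling down expected counts changes only the intercept of a log-log regression, but you are dropping zeros. Weakly expressed genes then sit near the floor of one count, and their slopes flatten towards zero. Shallower sequencing should therefore push more expression groups away from a slope of one, yet your shallower set is the closer one.

For depth alone to produce your improvement, the variable-input slopes would mostly have to lie well above one, so that flattening brought them back. That is unlikely across ten groups of nonzero counts, where the weaker groups usually fall below one, and plotting the signed modes will show it directly.

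I would also consider that fixed input may narrow the spread of cell depths, making slopes harder to estimate. That mainly adds scatter, however, and gives the modes no particular reason to converge on one. It is a poor explanation for a halved deviation. Using the same cDNA also removes differences in cell biology, reverse transcription and preamplification.

I would read 0.4 versus 0.2 as evidence that the fixed-input protocol makes counts scale more nearly in proportion to depth across expression levels, with the depth difference more likely hiding some of the benefit than creating it. Strictly, the result belongs to the protocol as a whole, since the input is both equalized and lower. To answer your colleague, thin all the variable-input libraries by the same factor, roughly fivefold, preserving their relative depths, and recompute using the same genes and groups. I would expect their deviation to stay around 0.4 or rise.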